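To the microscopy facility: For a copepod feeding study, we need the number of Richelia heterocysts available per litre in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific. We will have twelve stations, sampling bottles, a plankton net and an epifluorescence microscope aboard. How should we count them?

Reply: Any census depends on what its readers are told to recognise, and forms outside that description go unrecorded. Scabies slides are undercounted in this way when readers seeking whole mites dismiss fragments as debris.

The customary description of Richelia is an orange trichome on a filter. In your bloom it can be red like the host's chloroplasts and invisible on filters, so you could conclude that the copepods have almost none to eat.

Please use filtered bottle samples to count hosts, and take a gentle tow at every station for symbionts. Count live hosts on glass, press the coverslip slightly and disperse their contents. Using optics that pass red, score trichomes with a terminal heterocyst, red or orange. Multiply mean heterocysts per scored host, including empty hosts, by hosts per litre.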